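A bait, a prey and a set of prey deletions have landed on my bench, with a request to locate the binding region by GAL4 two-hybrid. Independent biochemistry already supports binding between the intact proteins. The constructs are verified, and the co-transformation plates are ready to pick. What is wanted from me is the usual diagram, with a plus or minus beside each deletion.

What would justify a minus? A handful of blank streaks would not. Genuine binding may register in merely 5–20% of colonies, and at 10%, five picks all fail with probability 0.9^5, or 59%. Combining picks would conceal the frequency. I don't know how often pairs act like this, so I'll measure the intact pair first.

Then I'll take 50–100 individual colonies per deletion, using 100 for any decisive minus, and match those numbers for both empty-vector controls. Each colony gets patched lightly on medium without tryptophan and leucine, and on X-α-Gal medium additionally missing histidine and adenine. On a single day, three to five days later, I'll tally blue, growing patches over viable ones.

A plus requires beating the controls in Fisher's exact test and repeating that excess in a new transformation. It does not require most colonies to respond. A zero becomes "not detected", with its 95% ceiling of roughly 3/n. My diagram will show the counts, which are not binding strengths, and sparse positives will need biochemical confirmation.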